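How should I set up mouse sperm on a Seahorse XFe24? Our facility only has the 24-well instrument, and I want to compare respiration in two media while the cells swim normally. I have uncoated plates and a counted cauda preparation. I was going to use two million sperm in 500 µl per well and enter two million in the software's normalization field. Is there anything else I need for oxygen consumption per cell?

Get your plate's measuring chamber volume from the manufacturer, and normalize to the sperm within that volume. The lowered probe isolates a small pocket of medium, so most suspended cells go unmeasured. After the run, mix each well, count a sample, and use this formula:

Rate per sperm = measured rate / (sperm per µl × chamber volume in µl).

Entering the whole load understates the answer by the ratio of well volume to chamber volume.

Your suspension is probably too dilute as well. On the XFp, about eight million sperm in 200 µl puts 80,000 in its 2 µl chamber and gives stable rates without attachment, because mixing replenishes oxygen between readings. Matching that concentration would take 20 million in your wells.

That loading is not established for the XFe24, so titrate it. Start with two minutes of mixing, one of waiting and three of measuring, and look for level rates and full oxygen recovery. Mix longer or use fewer cells if recovery lags. Also watch for settling, which biases per-cell rates upward.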